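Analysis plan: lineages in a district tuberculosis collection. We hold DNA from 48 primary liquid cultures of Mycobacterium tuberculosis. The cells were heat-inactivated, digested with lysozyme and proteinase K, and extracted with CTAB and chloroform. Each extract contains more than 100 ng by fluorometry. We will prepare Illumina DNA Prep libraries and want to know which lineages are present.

Reagent compatibility needs its own pilot when DNA comes from a diagnostic lysis buffer. In that situation, alkaline GenoLyse extracts can sequence well after ethanol precipitation and bead clean-up, whereas Xpert buffer extracts can fail despite a high measured yield. Our DNA was extracted with CTAB, the conventional method against which those alternatives are judged, so the question does not arise. We will set library input from the fluorometer readings and proceed as usual. After routine checks of library concentration, fragment size, mapping and depth, we will assign lineages.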